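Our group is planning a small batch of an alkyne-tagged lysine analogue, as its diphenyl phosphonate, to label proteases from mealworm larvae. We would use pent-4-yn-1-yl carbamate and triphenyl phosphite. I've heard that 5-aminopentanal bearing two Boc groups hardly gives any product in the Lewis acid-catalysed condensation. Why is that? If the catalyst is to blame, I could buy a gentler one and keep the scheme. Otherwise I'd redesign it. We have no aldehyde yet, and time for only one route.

The yield is known to be 5% or less, but the cause is not known. The Lewis acid may remove one Boc group, though this has not been shown. The aldehyde might instead be impure, degrade in some other way or need different conditions.

Consider what an isolated yield measures. It is the fraction of the nominal aldehyde that is really present, multiplied by the fraction of that which becomes product, multiplied by the fraction recovered. One small result cannot tell you which factor was small. A gentler catalyst would address only some of the possibilities, so buying one would be a gamble, even though the Boc route might be rescuable.

You can choose without knowing the mechanism. With your carbamate and phosphite, 5-azidopentanal condenses in about 60–70% yield. Dividing 60 by 5 shows that you get at least ten times as much phosphonate from the same amount of aldehyde. With no stock to salvage and only one attempt available, that settles it.

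Keep the following sequence small and behind a shield, and distil nothing containing the organic azides, as they can explode.

1. Convert 5-bromopentan-1-ol to the azido alcohol with sodium azide in water, allowing 18 hours at 80 °C.
2. Take it into ether and wash out the inorganic azide before any exposure to acid, copper or dichloromethane.
3. Make the aldehyde with Dess-Martin periodinane in dichloromethane, starting at 0 °C and warming to room temperature, for 4 hours in all.
4. Condense it with the carbamate and phosphite in dichloromethane, using catalytic copper(II) triflate, for 16 hours at room temperature.
5. Reduce with polymer-supported triphenylphosphine in THF for 72 hours at room temperature, supply water to hydrolyse the iminophosphorane, and filter. Do a portion first to see that the alkyne and both esters survive.

Skip the new catalyst and redesign the scheme around 5-azidopentanal.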